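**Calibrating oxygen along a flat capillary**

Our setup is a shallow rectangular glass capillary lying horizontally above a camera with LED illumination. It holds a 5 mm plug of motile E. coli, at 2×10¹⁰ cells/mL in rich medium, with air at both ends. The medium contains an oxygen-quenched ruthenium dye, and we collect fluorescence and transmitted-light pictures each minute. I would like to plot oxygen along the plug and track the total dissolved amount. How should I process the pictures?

**Best answer**

Most people would first calibrate with well-mixed suspensions of matching density, then convert the entire plug. That can put a false oxygen hump in the middle. Once respiration empties that stretch of oxygen, the bacteria stop swimming and carpet the capillary floor. Your camera looks through this carpet, and the lost light reads as quenching. Mixed standards lack such a layer, and transmission averages over depth, so neither gives a dependable correction.

Start by estimating how far oxygen reaches: L = √(D·c_sat/(k·n)). Here D is its diffusivity, c_sat its concentration at saturation, n the cell density and k the uptake. Rich medium gives k near 3×10⁵ molecules per cell per second, so L is a little over 200 µm. Most of your plug should therefore become anoxic.

The step that matters most is to mark the dense middle stretch from the transmitted-light picture, afresh at each time point, because its boundaries can move. Check under a high-power objective that swimming has ceased there. Exclude that stretch from conversion and report it as inferred anoxic. Pictures taken before it forms can be converted throughout.

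In the two motile end zones, subtract background and average intensity by distance from each meniscus. Flag the crowded band beside the air as another possible scatterer. Form F = I/I_air using the air-saturated standard, and call the anoxic standard's ratio F₀. Then c/c_sat = (F₀/F − 1)/(F₀ − 1), provided your Stern–Volmer plot is linear. Otherwise, use your empirical curve. Integrate only these end zones for the total.

Each zone should initially be about L long and fall to nearly zero at its inner end. Oxygen cannot climb again behind glass walls. The meniscus may sit below saturation if transfer is slow, so leave that value free. The central zero remains an inference, which lifetime imaging could test.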